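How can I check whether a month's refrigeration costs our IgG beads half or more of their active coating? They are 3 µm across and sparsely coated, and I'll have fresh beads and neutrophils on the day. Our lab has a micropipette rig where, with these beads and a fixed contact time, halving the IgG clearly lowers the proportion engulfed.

Before recommending hand delivery, I'd ask whether it makes the test too forgiving, since a response at its maximum conceals losses. Heavy interferon stimulation, for instance, can mask a kinase's inhibition of protein recruitment to parasite vacuoles, possibly by supplying excess protein. Pipettes can similarly make C3b look as good as IgG, so ranking those opsonins calls for free mixing and external quenching.

Such masking requires a score that stays put when activity falls. Yours drops when the coating is halved, which is exactly the loss you want to detect, under the conditions you'll use.

Use your rig as it stands. Present fresh and refrigerated beads to cells from the same preparation, keep your established contact time, and compare the proportions engulfed with your usual replication.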